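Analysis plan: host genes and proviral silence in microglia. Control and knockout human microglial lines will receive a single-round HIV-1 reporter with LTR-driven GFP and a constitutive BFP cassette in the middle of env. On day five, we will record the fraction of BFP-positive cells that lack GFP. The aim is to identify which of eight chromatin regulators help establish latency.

The BFP cassette lies inside the tat/rev intron. In T cells, that placement can deplete Tat and Rev and produce artificial latency, though findings differ across labs. We will first transfect reporter and unmodified parent separately and compare gag-normalized spliced tat and rev by RT-qPCR. Comparable levels will clear the vector, while a large deficit will mean moving BFP downstream of the second coding exons and remeasuring. Because more inoculum can lower latency, we will titrate in every line and score knockouts against controls at equal total infection.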